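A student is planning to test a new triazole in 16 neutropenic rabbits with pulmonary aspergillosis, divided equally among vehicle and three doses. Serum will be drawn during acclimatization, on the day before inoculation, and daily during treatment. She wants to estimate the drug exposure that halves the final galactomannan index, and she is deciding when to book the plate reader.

**What would most people try first?**
They would assay everything together at the end, discovering too late any rabbits that were already positive.

**Why does that matter?**
Some uninfected rabbits have persistently high galactomannan, which mimics treatment failure. Subtraction is unreliable because background masks change, and late exclusion shrinks small groups.

**What should she do instead?**
She should read both early samples before randomization and inoculation, replacing rabbits confirmed above a preset cutoff, initially 0.5. Evidence on frequency is sparse, so her first batch should guide how many reserves she buys.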